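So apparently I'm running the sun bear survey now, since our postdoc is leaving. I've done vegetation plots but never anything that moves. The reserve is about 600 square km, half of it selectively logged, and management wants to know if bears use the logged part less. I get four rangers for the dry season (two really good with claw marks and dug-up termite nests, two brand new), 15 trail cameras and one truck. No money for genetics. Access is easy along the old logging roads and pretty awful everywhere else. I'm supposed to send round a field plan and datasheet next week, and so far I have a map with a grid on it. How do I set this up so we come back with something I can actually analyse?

Make sign transects your main survey, comparing recent bear sign between logged and unlogged forest. Claw marks stay put, so this is much like running long, thin vegetation plots. Fifteen cameras are too few to carry the comparison, but make a useful cross-check.

Aim for about 50 cells of 2 by 2 km, half in each forest type. Draw them at random within near and far bands of road distance, matching elevation where possible, with backups. Roads are your biggest trap, because comparing roadside logged forest with remote unlogged forest confuses logging with access. At this scale you are measuring use, since one bear covers several cells.

In each cell, search four separate strips of 250 by 10 m, off the road. Pair each expert with a novice and alternate both teams between forest types throughout the season. Allowing two days per cell with travel, that is about ten working weeks. Spend a week beforehand piloting and agreeing how to age marks. If time runs short, cut to three strips before dropping cells.

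The datasheet needs one row per strip, even when nothing is found, with cell, strip, forest type, GPS, date, observers, length, minutes, recent rain, visibility, human sign and number of trees checked over 10 cm diameter. That count matters because logging leaves fewer trees to mark. A second sheet takes one row per sign, with strip, type, age class, certainty and photo number. Use written rules to grade each sign, calling it certain only when both species and recency are beyond doubt. Base the main analysis on recent claw marks, since other animals also dig up termites.

Split the cameras between forest types, one per cell on animal trails, moving them every four to six weeks and logging working dates.

Analyse with an occupancy model in R's unmarked, using strips as replicates. Old marks judged recent can blur a logging effect, so rerun with certain marks only. If the conclusion changes, get help using those grades to estimate true and false detection rates for each sign type, though 50 cells may be too few. If nearly every cell has sign, compare counts with a negative binomial mixed model instead. Tell management now that this effort can reveal a large difference but may miss a modest one.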